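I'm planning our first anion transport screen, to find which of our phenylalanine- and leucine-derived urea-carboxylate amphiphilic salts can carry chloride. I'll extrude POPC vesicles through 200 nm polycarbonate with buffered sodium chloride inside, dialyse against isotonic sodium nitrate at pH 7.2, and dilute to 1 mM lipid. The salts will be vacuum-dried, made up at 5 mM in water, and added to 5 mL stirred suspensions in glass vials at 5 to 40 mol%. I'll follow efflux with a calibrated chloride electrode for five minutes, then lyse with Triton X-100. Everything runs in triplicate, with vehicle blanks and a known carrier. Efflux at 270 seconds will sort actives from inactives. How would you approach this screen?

Let's follow a compound from its stock to the membrane. Each vial holds 5 micromoles of lipid, so we add 50 to 400 microlitres of stock. That dilutes the outside solution by at most about seven percent, which matched vehicle blanks cover. External nitrate provides an exchange partner for chloride, and the known carrier will tell us whether the vesicles and electrode respond.

Neither control tells us whether our salts reach the bilayer. They combine a urea donor, a carboxylate acceptor and a hydrophobic side chain, so they are well built to associate with themselves. At 5 mM in water, they may form aggregates even in a stock that looks clear. Simple micelles would probably disperse quickly on dilution, but hydrogen-bonded particles or fibres could outlast a five-minute run. A capable carrier would then look inactive while the blank, reference and Triton release all looked perfect. Raising the dose need not help, because every dose comes from the same stock, and the most hydrophobic candidates could suffer most.

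We could also be misled in the other direction. At up to 40 mol%, an amphiphile may simply make the membrane leaky, and the electrode cannot distinguish that from transport. Direct electrode interference is possible too, though an abrupt offset on addition would tend to give it away. Counterion effects are less troubling at this stage, since we are screening the salts as supplied.

I would run the screen with two additions. First, we should also deliver each salt from a concentrated DMSO stock, keeping solvent at roughly one percent or less with matched blanks, and call it inactive only if both routes fail. Second, we should test hits for calcein release at their active loadings to exclude gross membrane damage. I cannot tell whether these particular salts form persistent aggregates, and results with aqueous stocks are mixed across assays, but I am fairly confident that negatives from water alone would be unsafe to trust.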